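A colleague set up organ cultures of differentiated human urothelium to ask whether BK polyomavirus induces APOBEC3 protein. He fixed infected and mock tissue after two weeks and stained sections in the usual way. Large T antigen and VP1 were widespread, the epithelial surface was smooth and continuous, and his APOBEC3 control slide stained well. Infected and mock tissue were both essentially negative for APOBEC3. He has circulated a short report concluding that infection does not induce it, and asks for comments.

The smooth, continuous surface is the telling observation. It suggests that infected cells have not begun to be extruded, and detectable APOBEC3 accompanies that later, cytopathic phase. Abundant viral antigen establishes infection, and the control slide establishes that the stain works. Neither shows that the tissue had time to respond.

He should repeat the experiment with infected and mock pieces fixed near day 21, when infected cells should still be numerous. He should verify inclusions, disintegrating nuclei and departing VP1-positive cells, then double-label several levels for APOBEC3 and a viral protein. Infected cells, their virus-negative neighbours and distant cells each need their own comparison with mock, since most of the signal is expected in the neighbours.

Evidence for the exact day is slender, so the histology should decide. If extrusion and APOBEC3 are still missing, he should go later with the next donor, provided the mocks are healthy. If the epithelium has collapsed, he should go earlier. For now, his report can say only that APOBEC3 was undetectable at two weeks.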